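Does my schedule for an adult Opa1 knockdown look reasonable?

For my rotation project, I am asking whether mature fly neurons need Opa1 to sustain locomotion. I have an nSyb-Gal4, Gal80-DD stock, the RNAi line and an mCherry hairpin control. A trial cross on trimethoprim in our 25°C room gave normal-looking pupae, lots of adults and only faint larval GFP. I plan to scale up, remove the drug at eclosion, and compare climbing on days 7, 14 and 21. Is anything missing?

You need an 18°C incubator and a day-1 test. In your warm room, trimethoprim gives only partial repression, so poor climbing on day 7 could have originated in the larva or pupa. Faint GFP and plentiful adults are both compatible with harmful RNAi leak.

Set both crosses on 1 mM trimethoprim (0.29 g/L) **at 18°C and leave them there until adults emerge**, about three weeks later. Move those adults straight onto plain food at 25°C. Begin weekly climbing tests on day 1, with five or more sets of 10–15 males per genotype. You want equal performance initially, followed by divergence.

Also look for mitochondrial fragmentation, since that reveals what your hairpin is actually doing. Image larval neurons under all four combinations of temperature and drug, followed by day-1 and older adult neurons. Immunostain GFP on days 1 and 7 to check that expression comes on.

These checks matter because the regimen has had little validation across lines. Even when they look good, claim greatly reduced developmental knockdown, as a little may remain.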